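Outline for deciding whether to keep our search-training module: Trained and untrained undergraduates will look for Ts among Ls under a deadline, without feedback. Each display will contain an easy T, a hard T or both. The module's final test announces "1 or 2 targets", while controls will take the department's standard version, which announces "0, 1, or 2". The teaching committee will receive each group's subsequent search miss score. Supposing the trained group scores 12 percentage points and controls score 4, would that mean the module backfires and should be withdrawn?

Review: That result would not justify withdrawal. A gap of that size could appear even if the module did nothing.

In this kind of search, students told that a target is always present keep going longer when they have found nothing. They detect more lone targets than students told that zero is possible, and they complete pairs about as often. Because the score measures the shortfall from lone-target performance, theirs can be about three times as large. The announcement is the probable cause, though that is unproven. In this outline it changes along with training, so the committee could not tell which was responsible.

Revise the evaluation as follows.

1. Use one announcement for both groups. This is the change that matters most. Choose it to match what students should expect in the searches you are training them for, and reproduce it in the report.
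2. Assign training at random, and test both groups in the same period with the same displays and deadline.
3. Give the committee three rates per group: easy targets found alone, hard targets found alone, and pairs fully found.
4. Calculate each student's score as P(easy alone) × P(hard alone) − P(both).
5. Trace any gap to its source. A higher baseline with similar pair accuracy means that trained students find more lone targets and do about as well on pairs. Lower pair accuracy from a similar baseline is the result that would count against the module.

If the department also needs to know whether its two tests are interchangeable, randomise the announcements among untrained students on identical displays, treating timeouts as lasting until the deadline. Longer searches on misses and a raised baseline, with similar pair accuracy, would show that the score depends on wording. Extra hits and false clicks without longer searches would point to readier clicking. Neither would make one test the correct one.

Keep the module for now, and decide its future from the component rates under a shared announcement.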